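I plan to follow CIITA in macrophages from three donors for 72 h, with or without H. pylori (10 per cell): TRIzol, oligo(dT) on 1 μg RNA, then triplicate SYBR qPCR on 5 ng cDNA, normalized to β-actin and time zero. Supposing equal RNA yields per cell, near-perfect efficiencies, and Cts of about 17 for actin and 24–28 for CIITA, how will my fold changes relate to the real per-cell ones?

What I get from this calculation is the change in CIITA relative to β-actin, so it equals the per-cell change if actin mRNA per cell holds steady. Infection does remodel the macrophage cytoskeleton, and a twofold rise in actin mRNA would make unchanged CIITA look halved. But I can check that against the numbers given. Equal RNA yields per cell and a fixed input mean that each reaction represents about the same number of cells. A twofold actin change would therefore move its Ct by a whole cycle. With actin staying near 17, a drift of a few tenths of a cycle would bias the result by only roughly 20 to 30%, whereas the four-cycle CIITA range spans about sixteenfold.

I also wonder whether bacterial RNA could dilute the input. Ten bacteria carry very roughly a few tenths of a picogram, against something like ten picograms in a macrophage. Heavy growth could raise that share, but it would show in the yields, and it would dilute both host transcripts equally and cancel in their ratio.

So I expect your fold changes to match the real per-cell changes closely, averaged over the harvested cells. Cts of 24 to 28 are comfortably quantifiable, and near-perfect efficiencies justify using 2 to the power of minus ΔΔCt. A two-cycle rise in CIITA with steady actin means about a quarter as much transcript per cell. To isolate the effect of infection, divide each donor's infected fold change by the uninfected one at the same time point.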